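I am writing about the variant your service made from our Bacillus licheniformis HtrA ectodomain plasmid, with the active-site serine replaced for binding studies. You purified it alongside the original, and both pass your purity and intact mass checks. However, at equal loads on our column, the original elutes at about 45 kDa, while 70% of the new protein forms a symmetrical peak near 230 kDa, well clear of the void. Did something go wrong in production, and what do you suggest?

A production fault is unlikely. Replacing the catalytic serine can turn a monomeric HtrA into a larger oligomer, and a symmetrical peak clear of the void fits this. The substitution itself may favor assembly, or the variant may have assembled around host peptides or proteins it cannot digest, which routine purity and intact mass checks can miss. Your original's 45 kDa fits a monomer, which is plausible for a Gram-positive ectodomain. Take that as the resting state, provided it cleaves casein.

Since assembly or occupied sites could distort your binding measurements, we suggest the following:

1. Compare both variant peaks with the original on a heavily loaded Tricine gel, and by LC-MS/MS after acid extraction. Host material enriched in the large peak would support trapped cargo.
2. Rerun the large peak undiluted and diluted tenfold. A shift toward 45 kDa suggests reversible association, though exchange can be slow. SEC-MALS would give its true mass, as elution alone cannot establish a hexamer.
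3. If cargo is present, unfold a portion in 6 M guanidine hydrochloride, repurify it while denatured, and refold at about 0.1 mg/mL. Treat the original in parallel, using recovered casein cleavage to check refolding. Compare sizes again, since removing cargo cannot undo an effect of the substitution.
4. For initial binding experiments, use any variant eluting at 45 kDa, after checking that it stays that size. Its conformation may still differ, so confirm key results with the original where cleavage allows.

If refolding is poor or the large peak returns, scale up and collect that smaller species. Your own ligand may also trigger assembly, so check the complex before assuming 1:1 binding.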